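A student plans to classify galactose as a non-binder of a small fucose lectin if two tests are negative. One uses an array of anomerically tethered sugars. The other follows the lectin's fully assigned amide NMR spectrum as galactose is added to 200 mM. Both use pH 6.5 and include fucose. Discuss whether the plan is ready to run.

**Model answer**

Inactive lectin is the obvious concern, but the fucose runs would expose it.

The conclusion depends on paired results, which mislead when one flaw controls both. An antibody, for instance, cannot validate a gene reporter if it binds the reporter itself. For lectins, the danger is pairing an array with competition: both miss a separate pocket that encloses the anomeric hydroxyl, so a good ligand can appear inert.

That requires the second test to watch only a reporter's sites. Here NMR watches residues throughout the protein, with untethered sugar and no reporter to displace. Filling a separate pocket would perturb nearby signals, so the tests lack that common weakness. The student should run the plan unchanged and, if both are negative, report no detectable binding over the range tested.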